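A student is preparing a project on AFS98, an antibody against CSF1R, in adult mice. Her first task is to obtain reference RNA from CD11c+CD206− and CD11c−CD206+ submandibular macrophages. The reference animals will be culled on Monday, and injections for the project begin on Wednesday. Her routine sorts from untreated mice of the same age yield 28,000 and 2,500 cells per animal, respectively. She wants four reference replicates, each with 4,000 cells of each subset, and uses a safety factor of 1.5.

Question 1. What would a hasty estimate get wrong?

It might discount the yields for antibody depletion and request far too many animals. The reference glands are collected before any injections, so her routine yields apply directly.

Question 2. When would a discount be necessary?

She would need one for glands collected after dosing. Brief CSF1R blockade removes much of the CD11c+ population, while CD206+ outcomes vary between laboratories from relative sparing to heavy loss. For those animals, she should provisionally allow for losing most of both, then check each subset's absolute count in a small pilot with isotype controls. None of this affects mice that never receive antibody.

Question 3. How many reference mice does she need?

She can use the ordinary calculation. Her target with the safety margin is 4,000 × 1.5 = 6,000 cells per subset. One mouse supplies enough CD11c+ cells. For CD206+ cells, 6,000 ÷ 2,500 = 2.4, which rounds up to three. She should pool three mice per replicate and use twelve altogether.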